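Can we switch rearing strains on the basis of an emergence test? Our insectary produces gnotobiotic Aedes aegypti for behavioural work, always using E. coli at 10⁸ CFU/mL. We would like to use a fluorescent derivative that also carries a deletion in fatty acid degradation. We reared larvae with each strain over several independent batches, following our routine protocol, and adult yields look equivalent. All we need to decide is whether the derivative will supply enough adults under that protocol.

Yes, that is the right test. A heavy inoculum becomes misleading when you ask whether a pathway contributes to development, because the added cells probably bring nutrients that conceal its loss. That question needs a retest near 10³ CFU/mL with bacterial counts. You only need the strain to work at 10⁸, the dose you tested and will keep using. Compare adult yields with a binomial model that accounts for batch, and switch if the confidence interval excludes a loss that would matter to your production.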